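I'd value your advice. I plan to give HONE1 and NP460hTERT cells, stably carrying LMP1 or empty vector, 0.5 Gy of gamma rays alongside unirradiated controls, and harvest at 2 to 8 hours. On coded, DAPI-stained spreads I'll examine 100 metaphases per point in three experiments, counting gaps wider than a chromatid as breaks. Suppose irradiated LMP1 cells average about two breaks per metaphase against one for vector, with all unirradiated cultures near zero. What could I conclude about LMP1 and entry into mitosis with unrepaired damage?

I'm asking what, besides damage, could differ between the LMP1 and vector spreads. DAPI doesn't mark telomeres, so a natural chromatid end could occasionally be mistaken for a break, and that error might not cancel if LMP1 changed chromosome structure. But it would need to add a whole false break per metaphase, only after irradiation. The unirradiated LMP1 cultures score near zero, and a gap wider than a chromatid is judged against its intact sister, so I can dismiss that explanation. The same controls exclude a substantial background of breaks from LMP1 itself.

Then I wonder whether equal harvest times sample equivalent cells. Metaphases collected at 2 to 8 hours were mostly in G2 or late S when irradiated. If vector cells pause while LMP1 cells carry on, the populations differ, but that is part of the effect you are asking about. Slower repair or more initial damage could also raise the count, which limits the mechanism you can name while leaving the observation intact.

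I would conclude that, in both cell lines after 0.5 Gy, LMP1-expressing cells reaching mitosis carry about twice as many unrepaired chromatid breaks as vector cells, roughly one extra per metaphase. That supports LMP1 promoting entry into mitosis with unrepaired damage, and is consistent with a weakened G2 checkpoint. To attribute it specifically to the checkpoint, I would measure the mitotic index at each time against each culture's own unirradiated control, looking for a smaller or shorter fall with LMP1.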